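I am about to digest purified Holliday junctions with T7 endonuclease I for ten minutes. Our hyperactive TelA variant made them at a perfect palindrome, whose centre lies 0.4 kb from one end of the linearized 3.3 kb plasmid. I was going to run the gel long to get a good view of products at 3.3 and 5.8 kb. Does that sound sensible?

Stop the run while 0.4 kb is still on the gel. Your main products will probably be single arms, at 2.9 kb and, more faintly, 0.4 kb. Even brief digests take these junctions apart as if all four strands were cleaved, leaving the textbook 0.8, 3.3 and 5.8 kb products secondary. Add a lane of untreated junction and one of nuclease-treated linear substrate. If neither shows arms, their appearance in your digest supports a junction. The pattern is known only qualitatively from one system, so check your proportions with a time course.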